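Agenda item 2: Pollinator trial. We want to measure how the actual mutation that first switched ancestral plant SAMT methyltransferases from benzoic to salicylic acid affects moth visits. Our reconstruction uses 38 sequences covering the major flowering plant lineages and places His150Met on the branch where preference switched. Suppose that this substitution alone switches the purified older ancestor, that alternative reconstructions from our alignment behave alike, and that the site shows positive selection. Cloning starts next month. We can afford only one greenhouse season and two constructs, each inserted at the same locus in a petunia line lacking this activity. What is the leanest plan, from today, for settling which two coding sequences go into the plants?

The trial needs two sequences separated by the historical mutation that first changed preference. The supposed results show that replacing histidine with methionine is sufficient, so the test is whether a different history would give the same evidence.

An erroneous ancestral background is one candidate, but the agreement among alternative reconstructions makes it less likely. Those reconstructions, however, all rest on 38 sequences spread across the major flowering plant lineages, which leaves few for each. Could methionine have arrived later, separately in several lineages? If the sampled species carry it while their unsampled, early-branching relatives keep histidine, the reconstruction could merge those gains into one and date it too early. A useful residue is just the kind to be gained repeatedly. It would still switch the purified ancestor and could still show positive selection, even though another substitution caused the original change. Nothing in hand separates these histories, but more sequences could, and public ones cost little beside a greenhouse season.

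Hold off on His150Met, since it may be misdated. Starting today, gather all usable genome and transcriptome homologs, especially early-branching members of each lineage and close outgroups. Rebuild the tree and both ancestors, list the branch's substitutions afresh, and assay the leading candidates in the revised older ancestor on both acids. Plant that ancestor and the mutant whose change both stays on the branch and switches preference.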